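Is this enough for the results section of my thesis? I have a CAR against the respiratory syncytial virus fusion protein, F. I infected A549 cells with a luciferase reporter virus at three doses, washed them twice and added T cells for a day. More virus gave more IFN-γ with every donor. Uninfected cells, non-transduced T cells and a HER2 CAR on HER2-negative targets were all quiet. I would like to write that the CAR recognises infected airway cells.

Add wells containing only T cells and purified virus before you write that sentence. F covers the particles as well as infected cells, so your curve could reflect increasing amounts of free virus activating the CAR. None of your controls separates these explanations, and new particles bud off after you wash. Not every CAR has been shown to respond this way, so test yours.

1. Plate 50,000 T cells with no virus or 0.5–8 infectious units per cell, and measure cytokines at 24 hours. Compare the F CAR, an irrelevant CAR and non-transduced cells, using anti-CD3/CD28 to confirm that all can respond. Secretion unique to the F CAR indicates virion recognition. This is the step that matters most.

2. Quantify viral genomes in the infected supernatants at each dose by RT-qPCR. Ideally, run virion-only wells at those same counts. Comparable IFN-γ means free virus could account for your result. Don't subtract it as background, because the responses need not be additive.

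3. Stain intact A549 cells for F over time, and coculture when surface expression is strong. Permeabilised staining also counts inaccessible protein.

4. Measure lysis at six hours as coculture supernatant luciferase divided by supernatant luciferase from infected cells alone. Look for an increase beyond that with non-transduced T cells. Separately, test F-transfected, virus-free targets for activation by cell-bound antigen.

5. Before calling any drop in virus killing, move cell-free coculture medium onto other infected cells, with and without cytokine-neutralising antibodies. Soluble factors alone can lower the reporter signal substantially.

6. Give the targets an unrelated antigen and test its CAR at each infection dose. Falling output points to suppression. Virion stimulation could conceal this, although that remains a hypothesis.

Surface F together with specific lysis would justify your sentence. For now, say that the cells respond to F on infected cells, on virions or on both.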